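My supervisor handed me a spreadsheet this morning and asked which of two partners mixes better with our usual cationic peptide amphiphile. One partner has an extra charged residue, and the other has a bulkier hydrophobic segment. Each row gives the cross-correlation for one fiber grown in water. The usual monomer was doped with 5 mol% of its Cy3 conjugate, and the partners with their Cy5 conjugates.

These numbers come from dye-bearing molecules finding places in a fiber, so they reflect the dyes as well as the peptides. Even at this loading, switching labels could change the average and the histogram, differently for each partner. I will image both pairs the other way round and keep the results apart. If switching rivals or reverses the partner difference, images cannot decide. My answer will come from undoped samples, favoring the partner with both clearer departure from additive circular dichroism and closer convergence of monomer-resolved deuterium exchange.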